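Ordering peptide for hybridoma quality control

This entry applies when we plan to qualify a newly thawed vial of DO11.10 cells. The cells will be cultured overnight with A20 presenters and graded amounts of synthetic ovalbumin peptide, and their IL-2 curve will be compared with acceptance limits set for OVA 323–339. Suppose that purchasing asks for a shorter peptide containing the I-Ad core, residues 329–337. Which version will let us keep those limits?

1. Specify 325–337 with an amidated C-terminus. Starting four residues before the core preserves full activity. The customary start two residues before it, at 327, weakens potency roughly sevenfold and lowers maximal IL-2 by a third, so healthy cells could fail qualification.

2. Require the natural residues throughout 325–328. Substituting glycines at 325 and 326 gives a normal maximum but takes three to four times as much peptide to reach the midpoint.

3. Keep valine 327, even though it anchors the overlapping 327–335 register. The peptide is fully active with it, while serine there about halves the potency of the glycine-extended form.

4. Decline changes to the core, because supposedly stronger anchors can greatly reduce this hybridoma's IL-2 release.

5. Test any shorter offer against 325–337 on our cells, with the same C-terminal residue and end groups. This includes a 326 start, whose equivalence is unproven. Unless it does at least as well on both potency and maximum, purchase 325–337 and apply the existing limits at equal molar doses.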